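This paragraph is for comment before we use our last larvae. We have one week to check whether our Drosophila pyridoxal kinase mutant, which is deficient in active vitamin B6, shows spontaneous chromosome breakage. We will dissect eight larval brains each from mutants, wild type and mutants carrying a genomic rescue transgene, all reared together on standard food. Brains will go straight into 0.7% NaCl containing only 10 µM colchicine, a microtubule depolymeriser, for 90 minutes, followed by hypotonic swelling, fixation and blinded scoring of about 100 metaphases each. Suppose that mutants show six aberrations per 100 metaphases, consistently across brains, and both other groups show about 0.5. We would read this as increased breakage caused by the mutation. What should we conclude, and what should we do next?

Let's see first whether the counts can carry the claim. Eight brains at 100 metaphases each give about 48 aberrations in mutants and four in each comparison group. The exact twelvefold ratio is loose with so few control events, but the difference is far beyond counting noise, and consistency across brains rules out one sick larva driving it.

Could another lesion on the mutant chromosome be responsible? The genomic transgene brings breakage back to baseline, which answers that well. Rearing together deals with differences in food, and blinding deals with generous scoring of gaps.

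The incubation deserves more thought, because a metabolic mutant could respond to a bath that controls tolerate. From what I know of B6 deficiency, it disturbs sugar handling, and high glucose can aggravate chromosome damage, so a sugar-rich medium would worry me. Yours contains only salt and colchicine. Could starvation do it instead? The active vitamin is phosphorylated and largely protein-bound, so 90 minutes should remove little compared with a deficiency lasting days of larval growth. Many of the scored cells will also have done much of their replication before dissection. I can't strictly exclude an effect of the saline, but nothing here points to one.

What about colchicine itself? It acts on the spindle, so its expected artefacts are overcondensation and altered chromosome number, not broken chromatids. Different mitotic rates would change how many metaphases accumulate, but you score per metaphase. If damaged cells are held back at a checkpoint, you would underestimate the damage. Swelling and fixation are shared by all groups, and would hardly produce a large excess that disappears with rescue.

None of these alternatives justifies dividing your last larvae among extra conditions. With those results, I would be confident in concluding that loss of pyridoxal kinase function increases spontaneous chromosome breakage in larval brains on standard food. How the deficiency produces breaks remains a separate question that this claim doesn't need answered.

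So run it this week as written, and if the numbers come out that way, write it up with the brain as the replicate.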